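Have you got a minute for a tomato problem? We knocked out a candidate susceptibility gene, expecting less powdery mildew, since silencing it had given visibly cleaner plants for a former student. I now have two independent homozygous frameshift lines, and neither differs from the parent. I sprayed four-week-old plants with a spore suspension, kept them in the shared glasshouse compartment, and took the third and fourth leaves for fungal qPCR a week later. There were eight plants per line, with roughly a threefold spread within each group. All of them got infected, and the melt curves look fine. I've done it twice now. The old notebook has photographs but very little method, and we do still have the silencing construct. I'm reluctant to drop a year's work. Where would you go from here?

I'd give it one sharper test, because that spread could hide a moderate effect.

1. Heavy inoculum can swamp partial resistance. Try a tenfold lower dose on 15 to 20 randomised plants per line, away from stray mildew, ideally with an mlo control. Count colonies blind at days 7, 10 and 14.
2. The construct may have silenced related genes too. Sequence it and search for matches now, as this is quickest.
3. Frameshifts can leave functional protein. Check the cDNA for exon skipping and downstream starts.

If they still match, silence both parent and knockouts, with empty vector controls. Cleaner knockouts point to another target, which could rescue your project. If even the parent shows no benefit despite confirmed silencing, I'd move on.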